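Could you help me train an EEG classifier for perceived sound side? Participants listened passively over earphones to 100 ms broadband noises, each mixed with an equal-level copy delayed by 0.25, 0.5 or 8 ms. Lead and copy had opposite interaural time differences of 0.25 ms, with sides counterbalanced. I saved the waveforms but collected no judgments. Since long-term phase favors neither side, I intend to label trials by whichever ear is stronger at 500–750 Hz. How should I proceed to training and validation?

Fix the labels first, because cross-validation cannot tell you that they misdescribe perception.

1. Across the entire noise spectrum, calculate the lead-side gain 2|cos(πf(D+T))| and the lag-side gain 2|cos(πf(D−T))|, where D is the delay and T is 0.00025 s.
2. Label the 0.25 ms trials with the lagging side. Wherever the levels differ, they favor that ear.
3. Label the 0.5 ms trials with the leading side, reversing your rule. Your band favors the lag by roughly 8 dB or more, but the difference alternates across frequency and seems to carry little weight overall. The overlap itself favors the lead, plausibly because hearing emphasizes timing during within-band envelope rises, which long-term phase averages away.
4. Withhold the 8 ms trials from training, since people often hear two images beyond about 4 ms.
5. Collect left, right and two-image judgments in a short session. These labels predict majority responses from limited evidence and need confirming in your participants.

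Then train on the two short delays, validate on held-out recording blocks, and report accuracy separately for each delay.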